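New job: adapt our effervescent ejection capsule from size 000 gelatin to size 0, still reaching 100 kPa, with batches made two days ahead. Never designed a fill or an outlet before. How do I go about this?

Start by halving your existing fill, since size 0 holds 0.68 mL against 1.37 mL. Try amounts around 210 mg, with 1.2 parts sodium bicarbonate to one of citric acid monohydrate by mass. You need a large excess because little water gets in.

Leave the acid undried, as its own water helps drive the reaction. A wet gelatin outlet appears to weaken with time, so slower gas generation can mean firing well below 100 kPa.

Keep the existing outlet diameter and construction if possible, because halving the area halves the ejection force. Band the shell joint, and coat the body with ethylcellulose if it softens before firing, sparing the outlet.

Set release pressure first using regulated air behind a shield, on capsules soaked at 37 °C for your expected firing time. Then test five per fill, logging pressure against time.

Fill and foil-pouch at 15 to 19% humidity. Store at room temperature without desiccant, since cold and overdrying embrittle gelatin. Retest after 48 hours, expecting similar pressure but slower firing.

If premature reaction forces you to dry the acid, use a more water-permeable coat beside the powder, cover the body and outlet with enteric polymer, and let pressure build for 30 minutes in gastric medium before transfer to pH 6.8. HPMC shells contain less water, but would mean redesigning a gelatin outlet.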